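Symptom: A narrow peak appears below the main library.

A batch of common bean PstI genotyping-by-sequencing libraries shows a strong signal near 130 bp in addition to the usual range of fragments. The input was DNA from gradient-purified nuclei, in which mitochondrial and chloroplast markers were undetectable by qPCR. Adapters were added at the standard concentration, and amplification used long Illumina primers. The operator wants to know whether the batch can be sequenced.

The likely cause is amplified adapter dimer, and the batch can usually be rescued by routine cleanup.

Consider the input before acting. Libraries made from total bean leaf DNA can carry a dimer-like product of about 90 bp that depends on mitochondrial DNA, probably through partial primer binding. That problem is treated by releasing organelle DNA with Triton X-100 before extracting the nuclei, and by cycling between 95°C and 72°C. These libraries began with nuclear DNA free of detectable organelle DNA, so the template for that product is missing. The observed size also falls where adapter dimer normally runs.

Combine the libraries and purify the region from about 200 to 500 bp on a gel. Inspect the recovered material, and repeat the cleanup if an appreciable short peak remains. Measure the concentration again, since the earlier reading included dimer, and sequence as planned.

If later batches show the same peak, verify the amount of input DNA and reduce the adapter excess in the ligation. There is no need to extract these samples again.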